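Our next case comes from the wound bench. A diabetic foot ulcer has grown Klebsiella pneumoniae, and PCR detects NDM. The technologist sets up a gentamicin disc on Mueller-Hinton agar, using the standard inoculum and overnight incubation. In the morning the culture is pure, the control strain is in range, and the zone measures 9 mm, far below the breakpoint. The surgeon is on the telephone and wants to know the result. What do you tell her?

Most of you would read the breakpoint table and say resistant, and you would be right. You may remember that small zones in NDM-producing Klebsiella can mislead when the drug is cefiderocol. Its uptake depends on iron availability, and resistant or uncertain disc results need confirmation by iron-depleted broth microdilution. But this disc contains gentamicin, which does not rely on iron transporters to enter the cell. With a pure culture, valid controls and a zone this small, the routine reading stands. Tell the surgeon that the isolate is gentamicin resistant.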